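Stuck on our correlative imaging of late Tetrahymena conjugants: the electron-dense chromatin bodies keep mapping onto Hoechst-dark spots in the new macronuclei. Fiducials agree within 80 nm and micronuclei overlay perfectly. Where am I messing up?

You probably aren't messing up, since the fiducials and micronuclei both validate your registration. Dense bodies in late new macronuclei are most likely the Pdd1-containing DNA elimination structures. These stain poorly with DAPI but intensely with anti-DNA antibody, so they are probably DNA-rich despite looking dark. The cause is unknown, and Hoechst may well share the bias.

I would check three things:

1. Confirm their identity with anti-Pdd1 or tagged Pdd1, at around 12 to 14 hours after mixing. Overlap supports elimination bodies. If they are negative, try a nucleolar marker such as fibrillarin, because developing nucleoli are also electron-dense and Hoechst-dark.
2. Co-stain a parallel sample for Pdd1 and double-stranded DNA, using antibodies from different hosts. Include a DNase control and one omitting anti-DNA. If the spots fill in, Hoechst is underreporting their DNA. Rim-only staining may reflect poor antibody access. Staying dark with propidium iodide or SYTOX Green would not establish low DNA content, since other dyes could underreport it too.
3. Inspect single optical planes, or stain the actual EM section before heavy-metal poststaining. These structures can be ring-like, so a thin section through a body's center can look quite different from a much thicker fluorescence slice.

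If you need direct evidence that they contain eliminated DNA, use FISH against a repeated eliminated element such as Tlr. Keep your current alignment throughout, because shifting dense bodies onto bright spots would introduce a real error.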